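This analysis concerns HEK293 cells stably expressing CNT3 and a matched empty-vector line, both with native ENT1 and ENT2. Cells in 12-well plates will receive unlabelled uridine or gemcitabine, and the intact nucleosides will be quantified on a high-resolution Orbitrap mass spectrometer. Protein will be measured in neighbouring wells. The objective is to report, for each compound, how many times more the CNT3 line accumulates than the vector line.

A hasty result obtained with dipyridamole throughout could understate the uridine fold change by about half. Mass spectrometry also detects cellular uridine, and blocking both ENTs can raise controls proportionally more than CNT3 cells, possibly through trapping. Gemcitabine can escape this penalty.

Because the evidence comes from one cell system, we will test each substrate with no inhibitor, 50 nM nitrobenzylthioinosine (ENT1 blockade, our provisional uridine choice) and 5 µM dipyridamole. Each condition will have substrate-free blanks, reported without subtraction. The highest protein-normalised CNT3/vector ratio will decide each substrate's inhibitor.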